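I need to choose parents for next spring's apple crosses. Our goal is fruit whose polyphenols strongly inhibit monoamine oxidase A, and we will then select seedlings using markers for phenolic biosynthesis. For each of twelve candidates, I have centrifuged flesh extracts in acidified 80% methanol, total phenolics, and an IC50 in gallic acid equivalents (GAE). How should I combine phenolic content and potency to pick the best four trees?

Your ranking first needs potencies that belong to the polyphenols. Extracts like yours can hold substantial thaumatin-like protein, and that fraction inhibits the enzyme too. A tree rich in protein but poor in phenolics could show an excellent IC50 in GAE, for a reason your markers would never track.

1. Screen all candidates by reducing 15% SDS-PAGE, loading the equivalent of 20–35 mg of flesh and including a lane of sample buffer. Expect a Coomassie band around 33 kDa, which mass spectrometry can identify.

2. Estimate protein with Bradford reagent, trusting it only where the bands agree, as polyphenols interfere.

3. Fractionate every candidate, since this is what makes the ranking meaningful. Pass 1 mL through a 120 mL Superdex 75 column at 1 mL/min, using 20 mM Tris-HCl, pH 7.8, and 100 mM NaCl. The 280 nm trace should show protein at roughly 0.6 column volumes.

4. Gather the slower polyphenols at roughly 0.9 and 1.3 volumes. Recover a last pool with 1 mL of 1 M NaOH, neutralising quickly because alkali destroys phenolics.

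5. Check on a second gel that the pools are free of the band, and repeat Folin–Ciocalteu on each.

6. Determine IC50 values for the crude extract, protein and pools against matched blanks. Keep the protein result in protein units.

7. For each pool, divide the GAE recovered per gram of flesh by its IC50. Favour trees that score consistently well across corresponding pools, and retest the finalists with their polyphenol pools recombined.

Avoid applying one correction to your existing numbers, because protein content may differ between trees and the activities may not be additive. The protein effect is documented only in vitro for a single cultivar, and bound phenolics may play a part, so let your own fractions guide the crosses.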